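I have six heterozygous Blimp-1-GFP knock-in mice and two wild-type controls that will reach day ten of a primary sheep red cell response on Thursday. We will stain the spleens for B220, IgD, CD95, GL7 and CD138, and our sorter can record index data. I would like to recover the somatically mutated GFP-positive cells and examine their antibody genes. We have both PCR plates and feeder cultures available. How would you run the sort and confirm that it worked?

Germinal center B cells appear to lose GL7 as their Blimp-1 rises, so a standard GL7-positive gate misses one mutated population and favors early stages. Ignoring GL7 instead lets in dim, mostly germline cells. You need to read the two signals jointly.

1. Gate B220-positive, IgD-low, CD95-positive cells with no GL7 limit, and plot GL7 against GFP.
2. Set the GFP threshold on your wild-type germinal center cells. Divide the positive range, roughly 1.5 to 2 logs, into dim and bright, guided by CD138, which appears mainly on bright cells.
3. Collect GL7-positive dim, GL7-positive bright, and GL7-low or negative bright cells. The last is the fraction usually lost, and you must measure its size in your own spleens.
4. Discard GL7-negative dim cells. Also discard conventional B220-intermediate, CD138-positive plasma cells, which are bright but mostly unmutated at day ten.
5. Index-sort, and refine the plasma cell border using recorded B220, CD95 and CD138. Do not exclude on CD138 alone, because late germinal center cells express it. Skip light zone and dark zone gates, which would also lose wanted cells.
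6. Sort straight into PCR plates, as bright cells clone poorly on feeders.
7. Sequence a few cells from every fraction, including rejected ones, since retained cells cannot reveal what you missed. Add follicular B cells for background error and GFP-negative germinal center cells as a mutated reference.
8. Keep in-frame sequences without premature stops. Using bases with quality scores of at least 30, calculate mutation load as 100 × germline mismatches ÷ bases assessed. Retain fractions in which most cells exceed background.

Take that check seriously, because the evidence is limited, particularly for the GL7-negative dim fraction. Mutations suggest germinal center origin but prove neither that nor antigen specificity. Recheck the gates if you change reporter, tissue or antigen, and especially in later or recall responses, when conventional plasma cells may be well mutated.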